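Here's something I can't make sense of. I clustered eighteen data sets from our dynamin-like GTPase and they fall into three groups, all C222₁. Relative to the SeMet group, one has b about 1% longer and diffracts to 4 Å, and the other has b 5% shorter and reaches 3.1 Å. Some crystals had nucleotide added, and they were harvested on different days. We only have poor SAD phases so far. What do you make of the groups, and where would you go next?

My bet is different hydration states of one packing, with the 5% shrinkage coming from drop drying or cryoprotectant exposure. A nucleotide-driven domain movement is also plausible, so check whether the groups follow nucleotide or harvest day and handling. Deliberately dehydrating a few nucleotide-free crystals would test this.

Either way, merge each group separately and try cross-crystal averaging with the 4 Å group first. A 1% change can add enough phase information, whereas the shrunken form may have hinged, which poor phases and a single operator can't handle. Mask your solvent-flattened SAD map, run DMMULTI from an identity operator with consistent indexing, and look for better connectivity.

Then cut out each domain's improved density and place it separately in the 3.1 Å data by molecular replacement, checking that the pieces adjoin. That will show whether they really moved. Now average all three with separate domain masks, extending gradually to 3.1 Å.

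If the density won't place, suspect a hinge within it, or try a predicted GTPase domain, followed by MR-SAD. Next trip, dehydrate SeMet crystals to get phases directly in the short cell.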